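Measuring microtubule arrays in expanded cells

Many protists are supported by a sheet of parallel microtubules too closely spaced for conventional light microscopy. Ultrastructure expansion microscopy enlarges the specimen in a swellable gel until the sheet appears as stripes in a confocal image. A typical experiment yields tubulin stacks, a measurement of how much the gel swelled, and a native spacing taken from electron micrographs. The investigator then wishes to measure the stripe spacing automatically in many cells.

A cell has no single guaranteed expansion factor, probably because its components differ in composition. In *Trypanosoma brucei*, the gel, body length and nearly circular axonemes may all indicate about 4.7-fold expansion. The corset's 50 nm spacing should then become 235 nm, yet it appears at about 300 nm, or sixfold. Software confined to the predicted value can therefore miss the array.

The remedy is to search widely before narrowing. Select about ten patches lying flat near the coverslip, and make average projections of the microtubule layer alone. Take their two-dimensional Fourier transforms and inspect periods from 0.8 to 2 times the prediction, perpendicular to the stripes. Verify the dominant band by inverse transformation: it should contain the stripes, and the remainder should largely lack them. Centre the automated window on the measured mean, wide enough for the variation between patches. Report measured period divided by native spacing beside the gel factor.

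The sixfold figure has a narrow evidential base and may partly reflect shrinkage during electron microscopy. Repeat the measurement for every structure, species and protocol.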